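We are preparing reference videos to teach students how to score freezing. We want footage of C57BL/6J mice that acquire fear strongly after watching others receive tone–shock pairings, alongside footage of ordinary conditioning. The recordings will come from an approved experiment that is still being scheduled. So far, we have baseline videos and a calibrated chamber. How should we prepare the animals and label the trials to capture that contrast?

Start with what produces the footage. Freezing reflects fear acquired by watching, learning from the mouse's own shocks, and nonassociative effects of distress. Housing also affects the outcome. Isolating C57BL/6J observers from just 24 hours before observation weakens their later acquisition, for unknown reasons. Caging them singly to heighten social interest can therefore weaken the very response you want to film.

It follows that observers must live with familiar cagemates both before and between sessions.

1. Maintain stable groups of about four for two to four weeks, apart from demonstrators. Use compatible same-sex groups for adults. Move each group intact into a clean cage 24 hours before starting.
2. Prime each observer with five minutes in the chamber and one unsignaled, two-second, 0.5 mA shock.
3. Have it watch two demonstrators receive ten pairings, one every 120 seconds, with shock ending a 30-second tone. Leave waiting cagemates outside the room, since calls alone can teach fear.
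4. Reunite the group overnight and repeat the observation the next day.
5. Hold each observer alone in a clean cage for about 15 minutes, then film five tone-only trials and five pairings.

The labels follow from the timing. Percent freezing is 100 × seconds immobile ÷ seconds scored, using 30 seconds for tones alone and the 28 preshock seconds for pairings. Trial 6 is scored before its shock, so label trials 1–6 as socially acquired fear and trials 7–10 as direct acquisition.

For comparison footage, use identically housed and primed mice whose demonstrators hear only tones. Add an unpaired group to reveal nonassociative freezing, and pilot the shock level so that a ceiling does not hide the contrast.

Support for the housing rule is thin, and its use in same-sex adult groups is an extrapolation. You can check it by crossing housing with observation and testing the interaction. Pilot other strains before substituting them.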